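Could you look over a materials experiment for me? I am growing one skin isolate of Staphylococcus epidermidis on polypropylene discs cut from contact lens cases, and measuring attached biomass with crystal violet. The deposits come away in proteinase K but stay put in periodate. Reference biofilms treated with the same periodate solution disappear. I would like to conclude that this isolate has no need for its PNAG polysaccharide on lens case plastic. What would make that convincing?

You need to cut PNAG directly and see whether the deposits hold. Some S. epidermidis biofilms that rely on PNAG withstand periodate, so your reference proves only that the solution was active. Nor does the protease settle it, since a deposit can need protein and PNAG together.

Divide washed discs among dispersin B (20 µg/ml at 30°C for half an hour), your two existing treatments, and the three corresponding buffers. Include known PNAG-dependent and PNAG-independent biofilms. Subtract the staining of sterile discs, make sure the controls sit well above that background, and express detachment as 100 × (1 − treated/control). Probe extracts of disc-grown cells with anti-PNAG antibody, because growth conditions alter the matrix.

Your conclusion stands if dispersin B clears the PNAG-dependent reference yet leaves your deposits within replicate variation. A positive blot would then mean PNAG is present with no demonstrated structural role. Detachment by both enzymes means a mixed matrix.

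Periodate resistance appears in some laboratories and not others. On your plastic, blot-positive deposits that survive periodate but lift with dispersin B would reveal it.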